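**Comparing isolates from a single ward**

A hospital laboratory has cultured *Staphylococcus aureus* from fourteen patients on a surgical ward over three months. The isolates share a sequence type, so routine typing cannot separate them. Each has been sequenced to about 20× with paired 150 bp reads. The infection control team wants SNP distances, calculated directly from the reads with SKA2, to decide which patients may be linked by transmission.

At this depth, choose the minimum k-mer count from the data. SKA2 normally discards k-mers seen fewer than five times, and at 20× many real ones fall short. More than half the true SNPs can vanish without warning, making unrelated patients appear linked.

Run `ska cov` on the reads, including the shallowest isolates. Inspect its suggested cutoff and the histogram's trough between errors and true coverage, which is the more sensitive choice here. Rebuild from the reads with `ska build --min-count` set accordingly, usually to 3, and recalculate distances. Expect roughly a tenth of SNPs to remain undetected.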